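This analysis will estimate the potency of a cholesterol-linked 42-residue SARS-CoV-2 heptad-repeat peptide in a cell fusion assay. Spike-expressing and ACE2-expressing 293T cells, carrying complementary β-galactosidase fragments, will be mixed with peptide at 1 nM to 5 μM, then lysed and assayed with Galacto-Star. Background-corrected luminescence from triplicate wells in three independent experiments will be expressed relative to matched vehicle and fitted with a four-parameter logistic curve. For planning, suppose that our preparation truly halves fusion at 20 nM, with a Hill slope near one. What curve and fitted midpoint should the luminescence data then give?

The data should give a descending sigmoid against log concentration, with a fitted midpoint near 20 nM and a Hill slope of magnitude near one. Expected signals, relative to vehicle, are roughly 95% at 1 nM, 80% at 5 nM, 50% at 20 nM, 17% at 100 nM, 2% at 1 μM and essentially background at 5 μM.

This follows because active β-galactosidase forms when fusion brings its two fragments together. Within the assay's linear range, corrected luminescence therefore tracks the amount of fusion. Expressing it relative to matched vehicle removes solvent effects and differences in overall signal between experiments.

The concentration range extends twentyfold below and 250-fold above the expected midpoint. It defines the lower plateau well and comes close to the upper one, which the vehicle wells anchor at 100%. Each experiment will be fitted separately, and the geometric mean of the three midpoints reported with its confidence interval. Individual estimates within roughly twofold of 20 nM will be read as ordinary variation around the stated potency.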